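In disulfide crosslinking of ion channels, it is common to oxidize a double cysteine mutant with peroxide and attribute any current loss beyond wild type to the crosslink. That inference is unsafe. In the epithelial sodium channel (ENaC) expressed in oocytes, a single engineered cysteine can make peroxide substantially more inhibitory, and DTT does not reverse the loss. Comparing peroxide responses with wild type alone can therefore mistake a single-cysteine effect for a crosslink.

Single-mutant controls expose the problem, and a brief, dilute copper pulse largely avoids it. At an affected ENaC pair, copper spares the controls and cuts the double mutant's current by about half, a loss that DTT reverses.

1. Express wild type, both single mutants and the double mutant, and record a stable baseline at −100 mV.
2. Apply 0.045% peroxide for 3 minutes, wash for 1 minute, then apply fresh 10 mM DTT for 2 minutes.
3. End every recording with 10 µM amiloride, and compare after/before ratios of amiloride-sensitive current across constructs.
4. When a single mutant shows DTT-resistant loss beyond wild type, repeat all four constructs in fresh oocytes with 1 µM copper sulfate for 40 seconds, a wash, and 10 mM DTT for 1 minute.

Peroxide can oxidize thiols to sulfinic and sulfonic acids, which DTT cannot reduce. This is a possible explanation for the single mutant's inhibition, but the controls and the switch to copper are useful whatever the cause.

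Accept a copper effect as evidence of linking when it requires both cysteines, survives washout and reverses with DTT. Otherwise, change the dose, reagent or pair.

Report the result as the effect of copper-induced linking. It need not equal the full effect of a disulfide, because copper may link only some channels or form a metal bridge, which DTT can also remove.

The side effect is established for αE557C, and the remedy for αE557C/γQ398C, in mouse ENaC in Xenopus oocytes. Several other ENaC cysteine mutants show no excess inhibition, and peroxide remains useful where neither single mutant does. For other pairs, channels or cell types, treat each cysteine's peroxide sensitivity as unknown and the copper dose and time as starting values.

By default, run both single mutants through oxidation and DTT alongside wild type and the double mutant, and replace peroxide with brief copper for pairs that fail this control.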